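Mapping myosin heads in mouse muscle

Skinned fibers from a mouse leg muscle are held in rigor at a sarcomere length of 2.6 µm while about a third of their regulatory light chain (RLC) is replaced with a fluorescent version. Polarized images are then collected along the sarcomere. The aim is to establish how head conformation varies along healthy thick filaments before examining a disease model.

Expect the P-zone, near the filament center, to be brightest. Rigor exchange favors sites outside overlap, apparently because easy access outweighs any loosening of RLC by cross-bridge strain. Troponin C likewise favors the I-band. Brightness is therefore a poor guide to conformation.

Locate the start of overlap, measured from the M-line, by subtracting thin-filament length from half the sarcomere length during exchange. Fit each zone's label density separately, allowing for blur, and infer conformation from intensity-normalized polarization. Findings differ among laboratories, so check whether uniform labeling fits your fibers equally well.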